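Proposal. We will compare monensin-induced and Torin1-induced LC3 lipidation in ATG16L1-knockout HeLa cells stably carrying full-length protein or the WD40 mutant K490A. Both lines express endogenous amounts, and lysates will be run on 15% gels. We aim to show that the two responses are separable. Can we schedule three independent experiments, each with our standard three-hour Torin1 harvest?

Review. Overexpression can inhibit autophagy, but endogenous levels remove that concern.

Altering one part of a closed fold can leave a wreck that disables distant functions. Deleting one ATG16L1 repeat can eliminate canonical lipidation and FIP200 binding, possibly through misfolding. Even the milder whole-domain deletion can delay induction and lower basal turnover, which would undermine a single harvest. Results vary between labs, so anyone using deletions should check their own lines.

Those problems arise when repeats are missing. K490A keeps all seven, and is known to impair single-membrane lipidation while sparing the Torin1 response. Your schedule therefore suits the question. Run the three experiments as proposed, harvest at three hours with and without bafilomycin, and compare loading-normalized flux between the lines alongside their monensin responses.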